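Dear student,

Can matching conditions create a difference? Suppose lung cells made from stem cells are compared with cells taken from tissue. The latter need supporting fibroblasts, so both receive them. But fibroblasts make the derived cells lose identity markers, and the populations end up looking less alike than they should.

Or take enzymes that digest plant cell walls, compared by injection into leaves. In one shared buffer, an enzyme far from its preferred pH may barely leave a mark, although it softens tissue readily in its own best buffer. Each comparison handicaps one participant.

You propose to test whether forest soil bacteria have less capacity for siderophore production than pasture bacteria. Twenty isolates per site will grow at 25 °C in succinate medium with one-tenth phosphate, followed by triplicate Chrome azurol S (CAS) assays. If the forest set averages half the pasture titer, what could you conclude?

Here too, groups of different origin meet one environment that may suit them unequally. Your medium corresponds to the fibroblasts or the buffer. If more forest isolates produce poorly on succinate, you would mistake a dietary preference for lower capacity. You could claim a difference in that medium only.

A lone carbon source can conceal strong producers: succinate does so for one *Rhodococcus*, and glucose for one *Pseudomonas*. Unlike the lung cells, your isolates have no known preferences, so grow each on succinate and on 20 mM glucose, and ideally on 5 mM benzoate too. Pilot full phosphate, about 70 mM, because the reduction can cut titers nearly threefold. Keep it if yields rise, diluting both supernatant and blank fivefold with water before adding CAS. Then compare sites using each isolate's highest titer.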